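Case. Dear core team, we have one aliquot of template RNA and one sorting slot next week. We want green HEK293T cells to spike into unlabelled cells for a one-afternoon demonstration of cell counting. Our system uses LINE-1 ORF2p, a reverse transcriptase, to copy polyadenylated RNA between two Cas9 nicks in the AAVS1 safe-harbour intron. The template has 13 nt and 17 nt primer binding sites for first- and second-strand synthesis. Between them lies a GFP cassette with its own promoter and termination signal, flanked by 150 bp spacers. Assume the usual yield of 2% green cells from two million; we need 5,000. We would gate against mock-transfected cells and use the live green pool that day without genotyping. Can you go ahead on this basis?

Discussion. Two million cells at 2% give 40,000 green cells, eight times the requirement. Even if half are lost during harvesting and sorting, a fourfold margin remains. The yield is the stated usual one, so the main unmeasured assumption is that green cells carry the intended AAVS1 insertion.

That could be false. ORF2p can act on polyadenylated RNA and prime at other genomic sites, so some cassettes might land elsewhere. Since GFP has its own promoter, those copies could fluoresce, as might unintegrated DNA copies. Some direct translation of the template is also conceivable, depending on its orientation and capping. Without genotyping, these routes cannot be distinguished from correct insertion.

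None of them harms this demonstration, however. A cell needs only to be alive and distinguishably green for one afternoon. GFP protein generally persists for many hours, so even transient expression should outlast the exercise. Silencing, insertion site and inheritance would matter for a stable line or a claim about editing accuracy, and neither is proposed.

A second possibility is that reverse transcription stops early and leaves incomplete cassettes. LINE-1 insertions are known to be frequently truncated, but copies that fail to express are already excluded from a yield quoted in green cells. The same reasoning covers inefficient priming from the short binding sites. The termination signal acts on transcription and is not, in itself, a stop signal for a reverse transcriptase. Nothing described suggests a departure from the system that gives the usual yield.

The remaining concern is that stressed, autofluorescent cells could be mistaken for positives. Gating live cells against a mock transfection addresses this, and a population of 2% is comfortably within routine sorting. Having one aliquot and one slot makes an ordinary transfection failure inconvenient, but a pilot would consume the same scarce RNA without resolving any specific doubt.

The plan is very likely to supply enough usable cells, whatever the molecular origin of their fluorescence. The core can go ahead on this basis, using the live green pool that day without genotyping.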